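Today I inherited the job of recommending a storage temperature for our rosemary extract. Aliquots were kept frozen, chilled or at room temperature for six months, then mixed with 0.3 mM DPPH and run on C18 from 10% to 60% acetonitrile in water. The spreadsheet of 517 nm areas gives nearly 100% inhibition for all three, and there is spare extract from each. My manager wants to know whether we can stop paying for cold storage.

I cannot call these equally stable yet. That aqueous gradient itself reduces DPPH, potentially all of a 0.3 mM injection, so even weakened extract could score 100%. I will inject DPPH alone at 0.5–3 mM under identical conditions and find where the area ratio of radical (517 nm) to reduced DPPH-H (330 nm) stops climbing. Then I will reassay dilutions of each extract with DPPH above that threshold, probably at 2.5 mM, though that number has little support across columns. The storage recommendation must wait for those measurements.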